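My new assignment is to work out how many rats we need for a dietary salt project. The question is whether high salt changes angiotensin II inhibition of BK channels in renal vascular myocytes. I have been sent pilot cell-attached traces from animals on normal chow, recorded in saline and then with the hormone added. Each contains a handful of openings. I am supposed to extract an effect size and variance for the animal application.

Before counting rats, I need an assay that can see the effect. These traces mix inhibition with activation from the hormone's calcium rise, all near the detection floor. Extra animals would not separate the two, and a diet that altered calcium release could masquerade as one that altered inhibition.

I will request a fresh pilot. Each cell gets 1 µM ionomycin in saline containing 1.8 mM calcium, followed, once activity is stable, by 100 nM angiotensin II in the continued presence of ionomycin. That provides a measurable starting level and preempts the hormone's calcium surge. It also supports calcium-dependent phospholipase A2 signaling, which buffering calcium away might interrupt.

The endpoint will be one minus the ratio of mean open-channel number after hormone to that on the plateau. I will include vehicle time controls, average cells within each rat, and base the power calculation on variation between rats.

The method rests on little evidence, so I want imaging to confirm that hormone leaves the calcium plateau unchanged on both diets. The application should specify that we are comparing inhibition at imposed high calcium.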